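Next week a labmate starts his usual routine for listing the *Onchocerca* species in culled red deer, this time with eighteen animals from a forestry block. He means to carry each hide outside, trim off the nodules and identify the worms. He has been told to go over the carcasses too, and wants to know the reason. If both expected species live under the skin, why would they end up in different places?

They probably lie at different depths. Skinning tears through the loose tissue between skin and muscle fascia, and the likely explanation is that one species sits on each side of the tear. The outcome itself has been seen directly, although not tallied: *O. jakutensis* nodules go with the hide, and *O. flexuosa* nodules stay behind, chiefly in the back fascia. His routine therefore cannot show that *O. flexuosa* is scarce. For all eighteen deer, he should search the inner hide, then the carcass from shoulder blades to sacrum and over the thighs.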